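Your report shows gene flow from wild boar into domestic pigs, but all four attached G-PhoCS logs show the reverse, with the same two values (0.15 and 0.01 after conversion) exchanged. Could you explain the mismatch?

The likeliest explanation is that the direction labels were swapped in the report. I can't see the report or logs here, so I can't confirm where it happened, but four runs agreeing on the same two values in reverse points to a reporting error rather than a sampling problem.

The usual trap is the direction of time. G-PhoCS defines a migration band from source to target forwards in time, whereas many coalescent programs describe lineages moving backwards. Applying the backwards reading to G-PhoCS output would exchange the values exactly as you describe. The other possibility is a conversion script that assigned labels by column position and had the two bands in the wrong order.

To settle it, check in one control file that the boar and pig samples are listed under the right populations. Then match each band's source and target to its log column, and redo the conversion by hand after undoing the print scaling. If the values are migrants per generation, each is m times the receiving population's theta, divided by four, so check that the right theta was used. If they are total migration rates, each is m times the duration of the band.

If the samples are assigned correctly and the band with pigs as its source gives 0.15, go with the logs. The report should then say that gene flow is mainly from domestic pigs into wild boar (0.15, against 0.01 the other way), and any figure or conclusion that relies on the original direction needs correcting too.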